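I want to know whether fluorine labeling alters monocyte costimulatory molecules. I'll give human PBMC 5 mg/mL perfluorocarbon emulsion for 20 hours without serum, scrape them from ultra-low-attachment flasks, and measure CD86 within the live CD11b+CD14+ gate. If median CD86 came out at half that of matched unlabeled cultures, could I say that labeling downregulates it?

Your median describes only the cells that get through harvesting and gating. When passage depends on properties that vary within a population, its average can shift without any individual changing. Protein purifiers meet this with antibody columns, which retain a subset of a sugar-coated antigen. The product looks properly folded yet binds other antibodies differently, probably because the selected molecules carry different sugars.

Your scraper and CD14 gate could act as that column. Labeled monocytes may stick to the flask or internalize CD14, though neither cause has been demonstrated. If the missed cells are rich in CD86, selection would mimic downregulation. If they are poor in it, selection could conceal a decrease. Your result alone wouldn't settle the matter.

There is plenty of room for such bias, since overnight labeling can shrink the measured CD11b+CD14+ fraction roughly 8- to 17-fold, even with your harvest method and normal viability. Provisionally allow for only 5–12% of the control frequency.

Make monocyte recovery a separate acceptance criterion. In paired cultures from several donors, compare absolute yields, add a CD64 and HLA-DR gate, and measure CD86 on any monocytes released by a further cold EDTA rinse. Extra events cannot restore missing cells, so if most remain unaccounted for, restrict your claim to the recovered subset.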